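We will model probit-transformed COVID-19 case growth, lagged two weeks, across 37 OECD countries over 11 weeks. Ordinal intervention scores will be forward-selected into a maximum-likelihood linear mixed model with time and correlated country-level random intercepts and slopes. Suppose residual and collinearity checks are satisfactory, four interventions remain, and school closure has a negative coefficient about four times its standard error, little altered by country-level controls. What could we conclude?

If this result later proved wrong despite clean diagnostics, where would I look? I would start with the fitting method, because maximum likelihood tends to underestimate variance components and residual plots would not reveal it. But I have up to 407 observations from 37 countries and only a handful of fixed effects. Switching to restricted maximum likelihood should enlarge the country-level variances by roughly 3 to 15 percent, depending on the controls included, and the standard errors by a few percent. The standard error would have to double to bring this coefficient to the edge of significance, so I can dismiss that concern. Maximum likelihood is also appropriate for comparing models with different fixed effects.

Next I would consider forward selection, which flatters the surviving coefficients and ignores the uncertainty of choosing them. Still, four standard errors corresponds to a nominal p of roughly 0.0001, which would survive a search through a dozen or so candidates. The size may be somewhat inflated, but selection alone is unlikely to have produced the association.

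The harder thing to see is what else changed when schools closed. People often reduced their contacts voluntarily at about the same time, and testing was changing too. The time term and random slopes absorb steady trends, while country-level controls address stable differences, but neither captures an abrupt, unmeasured change within a country. That could plausibly account for part of the coefficient, although nothing here suggests that it explains all of it.

I would conclude that stricter school closure is robustly associated with lower case growth two weeks later, given time and the other three retained interventions. That is consistent with closures helping to slow transmission, and I would expect it to hold under another estimation method. I would report it as an observational association on the probit scale, without treating the coefficient as the isolated causal effect of closure or the omitted interventions as ineffective.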